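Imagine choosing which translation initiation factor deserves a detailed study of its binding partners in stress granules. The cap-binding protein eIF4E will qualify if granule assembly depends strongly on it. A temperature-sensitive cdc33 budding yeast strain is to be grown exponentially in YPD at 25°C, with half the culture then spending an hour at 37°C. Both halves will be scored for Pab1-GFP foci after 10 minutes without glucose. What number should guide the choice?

Define induction as the starved minus the fed fraction of cells with foci. Warming changes both the mutant protein and the rest of the cell. Suppose, as a working model, that these leave fractions P and H of normal induction. Then

heated mutant / unheated mutant = P × H.

Reading this ratio as P assumes H = 1. Yet an hour at 37°C inhibits these granules on its own, so the ratio can be small even if eIF4E is dispensable. Wild type supplies the missing term:

H = heated wild type / unheated wild type.

Dividing the first ratio by H estimates P, but a small H magnifies noise, and the effects need not truly multiply. If H stays low, change the treatment. Try 10 minutes in prewarmed 37°C medium, assaying translation before starvation because this allele might retain activity. Alternatively, repress a tetracycline-regulated copy with 10 μM doxycycline for 2.5 hours, which permits granule formation, and verify depletion by blotting.

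Select eIF4E if P is small when treated wild type responds well and loss of the factor is confirmed.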